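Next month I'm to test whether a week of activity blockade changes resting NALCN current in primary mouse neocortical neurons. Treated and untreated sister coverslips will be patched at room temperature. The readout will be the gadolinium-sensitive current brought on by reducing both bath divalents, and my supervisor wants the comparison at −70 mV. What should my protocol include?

I need a voltage series for every cell. This response changes sign near −60 mV, whereas NALCN reverses at 0 mV, so a treatment effect at rest wouldn't necessarily belong to NALCN. Masking by an outward current is one unproven explanation.

I'll record in 1 µM TTX, stepping from −70 mV to potentials between −100 and −50 mV. Subtracting normal from low-divalent traces, then removing the same difference measured in 10 µM gadolinium, gives D(V). Where negative reversal or outward kinetics shows a mixture, I'll convert by driving force, using 0.7 × D(−100).

That number is only as good as its assumption of uncontaminated, ohmic NALCN, and it bounds nothing. Other inward currents would raise it, while falling conductance at negative voltages would lower it. In each group, I'll require D(V)/V to plateau and inward current to persist through the most negative steps, or I'll record the estimate as unresolved.

I'll compare net and scaled currents from stable recordings, and attribute a treatment effect to NALCN only if knockdown supports it.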